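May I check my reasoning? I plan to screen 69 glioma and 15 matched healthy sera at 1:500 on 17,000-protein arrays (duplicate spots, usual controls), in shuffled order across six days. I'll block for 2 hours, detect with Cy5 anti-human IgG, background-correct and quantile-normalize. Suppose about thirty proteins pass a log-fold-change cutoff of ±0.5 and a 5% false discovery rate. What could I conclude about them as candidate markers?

Let's draw our two groups and ask what separates them besides glioma. We might first suspect the run, since slides and days can shift intensities considerably. But to manufacture a hit, that shift must track diagnosis, and we have shuffled the order. Quantile normalization removes overall brightness differences, while the remaining protein-specific drift mostly adds noise and costs us sensitivity. For a day effect to produce our 1.4-fold cutoff, assuming log base two, we would need both a large shift and badly clustered controls. That is unlikely, and we can confirm that each day gets two or three controls and include day in the model.

Next we ask whether normalization treats both groups fairly. It assumes similar overall distributions, and patients might have lower total IgG, perhaps from dexamethasone. A uniform reduction largely cancels, though. Trouble would require a broad change in the shape of the distribution, whereas a serum usually reacts strongly with only a small fraction of 17,000 proteins. Thirty hits, about 0.2% of the array, fits that picture, and the raw distributions will show us any gross exception.

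What would not cancel is a consistent difference in treatment or serum collection. Nothing here suggests one, and IgG is stable in storage, so handling would have to differ substantially to explain selective changes.

So we can reasonably call these thirty proteins candidate markers, whose relative IgG binding differs between these glioma and healthy sera. We would expect roughly one or two false discoveries, and the winning fold changes will probably be somewhat inflated, especially with fifteen controls. We have not yet shown diagnostic accuracy or specificity for glioma. For that, we would take the list into an independent assay such as ELISA, using new pretreatment sera and controls with other brain diseases.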